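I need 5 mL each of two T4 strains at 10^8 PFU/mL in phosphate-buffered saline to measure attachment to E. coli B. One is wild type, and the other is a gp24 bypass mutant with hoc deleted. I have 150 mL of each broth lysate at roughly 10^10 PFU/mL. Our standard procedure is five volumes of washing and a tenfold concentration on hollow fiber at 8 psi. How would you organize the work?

Put the mutant over a size-exclusion column and skip concentration. Although Hoc matters little for heat or pH tolerance, T4 without both Hoc and gp24 can lose infectivity on hollow fiber even below 10 psi.

You need only 5 × 10^8 PFU, and 1 mL of lysate contains twenty times that. Equilibrate a roughly 25 mL Sepharose 4B column in your saline, load 1 mL, elute by gravity and pool the void-volume peak. Handle wild type likewise on a separate column. Keep the pools cool and near neutral pH, then retiter and dilute just before the assay.

Should a later experiment require the cartridge, first try a small portion of both strains with the planned pressure, flow and pump passes. Hold unpumped portions in saline for the same period. Run replicate plaque assays that day on the feed, washed material, concentrate and permeate. Multiply each titer by its volume and divide by the total PFU loaded. Proceed only if that recovery is repeatedly sufficient. The sensitivity has been little studied and its mechanism is unproven, so your own measurements must set the expected yield.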